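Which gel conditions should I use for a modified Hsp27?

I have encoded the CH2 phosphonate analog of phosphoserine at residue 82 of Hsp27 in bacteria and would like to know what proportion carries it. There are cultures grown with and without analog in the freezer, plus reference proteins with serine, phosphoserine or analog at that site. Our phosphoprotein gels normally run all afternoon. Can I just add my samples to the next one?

On Phos-tag gels, this analog can slow a protein far more than phosphoserine does, even though pKa arguments predict a smaller shift. Its band can separate early and then blur while you wait for phosphoserine to leave serine, making incorporation look low. Run your own shorter gel, stopping when the analog reference is tight and distinct, with the other two still overlapping. Blot the full resolving gel, find the matching high band unique to supplemented cultures, and take upper / (upper + lower). Support for this pattern is limited, so verify it with your Hsp27 references.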